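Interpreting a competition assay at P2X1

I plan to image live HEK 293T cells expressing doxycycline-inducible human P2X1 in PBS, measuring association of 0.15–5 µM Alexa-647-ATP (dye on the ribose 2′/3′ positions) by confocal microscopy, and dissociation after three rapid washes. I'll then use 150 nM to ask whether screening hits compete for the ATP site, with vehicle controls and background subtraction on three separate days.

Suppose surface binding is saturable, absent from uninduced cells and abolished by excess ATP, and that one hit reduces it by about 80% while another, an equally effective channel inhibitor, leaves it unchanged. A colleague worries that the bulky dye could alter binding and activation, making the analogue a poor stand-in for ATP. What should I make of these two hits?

Your colleague is right that a large, charged dye can change affinity and efficacy, since ribose substitution is enough to make TNP-ATP an antagonist. But a competition tracer only needs to occupy the ATP site reversibly, and saturable, induction-dependent binding that ATP abolishes is good evidence that yours does. The dye would have to redirect binding to another site to overturn that, which is unlikely. Just don't report its rate constants as those of ATP.

The tracer may also act as an agonist, desensitising P2X1 and promoting internalisation, so you may largely be measuring binding to desensitised receptors. A competitor could be missed if it strongly preferred the resting state or met a tracer concentration far above the Kd. Preincubating with the hit and imaging early at the membrane limits this, and your saturation curve will tell you the occupancy at 150 nM. The other handling steps should affect both hits alike. Doxycycline does not fluoresce in the far red, PBS and its divalent content may shift affinity, and washing removes some bound tracer, so read competition without washing.

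A hit could also quench the dye. Losing 80% of the signal this way would require strong association with the fluorophore or substantial far-red absorption, both unusual for small screening compounds. Unchanged bath fluorescence in your existing images would largely dispose of it.

I would take the results at face value. The first hit inhibits binding at the ATP site and is probably competitive, although allosteric suppression of binding can look the same at one concentration. A rising apparent Kd with unchanged maximal binding and dissociation rate would strengthen that assignment. The second, provided it was tested at its inhibitory concentration and the tracer was not saturating, most likely acts elsewhere, as an allosteric inhibitor or pore blocker. The dye is no reason to discard either result.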